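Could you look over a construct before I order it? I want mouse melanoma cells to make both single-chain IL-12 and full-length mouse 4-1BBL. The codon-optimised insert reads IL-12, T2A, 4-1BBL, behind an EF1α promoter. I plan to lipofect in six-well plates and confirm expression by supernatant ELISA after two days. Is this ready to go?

You are asking one round of translation to send two proteins to different places, and letting the first vouch for the second. Shared translation doesn't guarantee that both are delivered. A secreted protein can be exported perfectly well while a type II membrane protein behind it scarcely reaches the surface. Nobody knows the reason. Possibly a ribosome already engaged in export has trouble inserting a protein whose front end belongs in the cytosol.

Your IL-12 and 4-1BBL occupy just those positions. Ligand-positive cells can be around a hundredfold rarer than with separate plasmids, with little change in secretion, so your ELISA would approve cells that lack half of what you want.

Swap the order before you buy it. Put 4-1BBL directly after the Kozak sequence, keep its signal anchor, add no signal peptide and delete its stop codon. Follow with T2A and then IL-12, keeping the p40 signal peptide, omitting that of p35 and ending with a stop. Accept the twenty or so extra residues on the ligand's outer end. When you collect medium at 48 hours, also stain intact cells for 4-1BBL, and pass the construct only if both products are there.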